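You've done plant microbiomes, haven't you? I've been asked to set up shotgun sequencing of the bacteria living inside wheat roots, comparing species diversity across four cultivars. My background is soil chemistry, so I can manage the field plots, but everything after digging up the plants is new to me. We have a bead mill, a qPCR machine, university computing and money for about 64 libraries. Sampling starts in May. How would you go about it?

I haven't worked at a bench, but I'd plan around wheat DNA, which often exceeds 90% of root reads, and run a pilot before May.

Use four cultivars in six randomised blocks, pooling five plants per plot. Two growth stages take 48 libraries, leaving eight for the pilot and eight for blanks, a mock community and soil.

Keep roots chilled and process within a day. Wash thoroughly, treat with 70% ethanol for one minute and about 2% hypochlorite for three, then rinse five times in sterile water. Check the last rinse by plating and qPCR. Freeze at minus 80°C, bead-mill 100 mg and extract with DNeasy PowerSoil Pro, randomising cultivars across batches.

In the pilot, compare direct extraction with bacterial enrichment from fresh roots by filtration and Nycodenz centrifugation, which reduces wheat DNA but biases composition. Screen by qPCR for a wheat gene and bacterial 16S, using chloroplast-avoiding primers, then sequence to measure the bacterial fraction. Aim for 2 to 5 million bacterial pairs, which means 40 to 100 million total at 5% bacteria.

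Remove wheat reads, including organelles, profile with Sylph against GTDB, and compare diversity at equal bacterial depth with block and stage in the model. If that depth is unaffordable, use 16S amplicons with host blockers, accepting roughly genus-level resolution.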